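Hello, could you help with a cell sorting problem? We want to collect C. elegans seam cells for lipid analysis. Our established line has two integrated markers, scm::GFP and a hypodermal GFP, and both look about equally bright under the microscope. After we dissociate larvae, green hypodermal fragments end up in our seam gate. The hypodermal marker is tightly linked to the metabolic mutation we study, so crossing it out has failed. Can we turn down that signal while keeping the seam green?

Yes, try expressing a GFP hairpin in the hypodermis of your existing line. You might expect systemic RNAi to erase your sorting marker too, but contact between tissues does not guarantee shared silencing. With a dpy-7 driver, apparently the dpy-7syn1 version, hypodermal GFP can fall sharply while the seam looks as bright as ever. I would expect that outcome and would not begin with a transport mutant cross.

First, obtain dpy-7syn1 itself, with its two altered GATA sites. The unmodified promoter fires weakly in dividing seam cells, which could cost you seam signal, though that hasn't been tested. Should you later want the reverse experiment, use srf-3's first intron with minimal pes-10, whose hairpin confinement has only indirect backing.

Next, amplify a few hundred base pairs of GFP exon shared by your markers, avoiding BpiI and Esp3I sites. Your vector needs an entry site for each enzyme, with non-palindromic overhangs. One Golden Gate reaction then places the product both ways round, giving promoter, outron, sense arm, intron spacer, antisense arm and p10 3′UTR.

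Inject with a red co-marker and inspect intact larvae before sorting. Set an exposure for each tissue on non-red siblings, then reuse it on red animals. Resist turning it up, since a saturated seam can conceal dimming. Call each tissue absent, reduced or unchanged in every worm. Perhaps half will lose hypodermal signal entirely, so allow for residual contamination. Also compare carriers with non-carriers for growth and seam number, as you would when targeting an endogenous gene.

Please treat this check as essential. Seam sparing has little evidence behind it, a sorter may detect losses your eye misses, and other labs have mixed experiences with spread. Recheck whenever the promoter, array dose or harvest stage changes. If the seam fades, try a sid-1 background. Brightness returning implicates transport, while continued fading points to promoter leakage.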